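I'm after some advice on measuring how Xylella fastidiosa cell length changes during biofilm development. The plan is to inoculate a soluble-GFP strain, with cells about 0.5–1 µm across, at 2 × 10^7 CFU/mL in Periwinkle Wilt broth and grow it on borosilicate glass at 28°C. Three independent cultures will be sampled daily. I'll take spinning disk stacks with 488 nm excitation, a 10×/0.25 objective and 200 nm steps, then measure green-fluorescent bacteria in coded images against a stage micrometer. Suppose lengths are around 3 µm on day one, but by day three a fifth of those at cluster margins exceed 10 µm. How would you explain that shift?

My first thought is filamentation, but I need to ask what else differs between the days. On day one I'd mostly be measuring separate cells, whereas by day three I'd expect daughters and neighbours attached end to end.

Could I see their junctions? At NA 0.25, lateral resolution for GFP is roughly 1.2 µm, far wider than the dark gap between touching cells. Axial blur is roughly 10 µm or more, so overlapping cells merge too, and 200 nm steps cannot restore that detail. Four ordinary 3 µm cells could easily read as one 12 µm cell, enough to explain the whole shift.

Would that error cancel with identical imaging? I don't think so, because merging increases with crowding. The micrometer fixes the scale, but cannot tell me where a cell ends.

I'd therefore report longer fluorescent objects, quite plausibly unresolved chains. True elongation remains possible, but these images can't distinguish it. I'd reimage the margins with a 60× or 100× objective of NA about 1.4, through coverslip-thickness glass, adding a membrane stain such as FM4-64. Septa every 3 µm or so would indicate chains, while continuous cytoplasm without septa beyond 10 µm would support filamentation.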